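Screens on cultured pigment cells are meant to find extracts that boost pigmentation. I read that they can miss extracts which amplify a hormone from neighbouring skin cells, because that hormone is absent. A dose too small to act alone uncovers them.

I also read about a mould whose regulator LaeA seems unnecessary for making certain compounds on rich agar, possibly because another route takes over. On leaner agar, the same compounds require it. Both tests omit the circumstance in which the factor counts.

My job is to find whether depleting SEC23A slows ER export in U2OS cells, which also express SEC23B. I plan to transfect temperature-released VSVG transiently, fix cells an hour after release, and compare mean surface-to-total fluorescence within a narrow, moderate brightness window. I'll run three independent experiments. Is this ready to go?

My window resembles the hormone-free dish and the rich agar: it leaves out the demand, which for me is heavy cargo traffic. I suspect that I would underestimate the defect and dismiss SEC23A.

In HeLa cells, this knockdown inhibits transport by about 30% at high expression but only 10% below that, probably through SEC23B compensation. I can't assume those sizes in U2OS, so I'll check. I'll keep healthy bright cells, avoid saturation, and report three expression classes separately, starting with the top fifth of controls as high and applying identical boundaries to both conditions. I'll also plot transport against expression. If load matters here, the curves should separate towards the bright end.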